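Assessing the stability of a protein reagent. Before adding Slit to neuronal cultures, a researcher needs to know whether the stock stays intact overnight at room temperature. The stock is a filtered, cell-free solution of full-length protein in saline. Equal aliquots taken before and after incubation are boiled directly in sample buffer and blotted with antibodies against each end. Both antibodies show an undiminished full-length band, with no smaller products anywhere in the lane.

An absent fragment is informative when it would have reached the gel had it formed. Tissue extracts do not guarantee this. In Drosophila embryos, the Slit C-terminal fragment is clear near 80 kDa in some laboratories, yet scarcely visible in others until collagenase reveals it near 40 kDa. The discrepancy is unexplained, and a missing band alone cannot measure cleavage there. Readers working with embryos should check both sizes and the N-terminal fragment in their own material, then examine the dissociation medium and insoluble pellet, and test possible matrix retention with and without collagenase.

The stock described here contains no cells or matrix, and nothing is removed between sampling and loading. The straightforward interpretation therefore holds.

Confirm with a dilution series that the signal lies in the linear range. Subtract background, then divide the full-length signal after incubation by the signal before it. A ratio near one across replicates, with no products detected by either antibody, shows that the stock remains intact within the sensitivity of the blot.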